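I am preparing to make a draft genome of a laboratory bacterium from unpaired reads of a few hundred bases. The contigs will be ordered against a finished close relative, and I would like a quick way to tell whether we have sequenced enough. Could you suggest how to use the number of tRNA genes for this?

The usual approach is to sequence until the count approaches the relative's, but depth may never get you there. E. coli K-12 drafts from unpaired 400-base reads, Newbler and SynMap stay near half the reference count even at 50-fold coverage. The missing genes lie overwhelmingly in tandem clusters and rRNA operons at contig breaks. Apply one predictor with unchanged settings to the relative, the full contig set and the ordered sequence, then align and compare each locus. If your losses follow that pattern, keep all contigs and judge depth by whether contig numbers have levelled off.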